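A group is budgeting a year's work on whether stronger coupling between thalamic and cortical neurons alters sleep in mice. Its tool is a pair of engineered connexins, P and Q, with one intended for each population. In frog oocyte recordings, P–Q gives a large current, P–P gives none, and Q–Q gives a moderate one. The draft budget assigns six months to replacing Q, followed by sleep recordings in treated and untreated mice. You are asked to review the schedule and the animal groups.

**1. Is the six-month replacement justified?**

It is not justified yet. The schedule assumes that Q will self-couple in mice, but a connexin can do so in oocytes and show no detectable self-coupling in mammalian cells or animals. Only one variant supports this observation, and its cause and frequency are unknown. The group should fund a mammalian test first and hold the replacement money in reserve.

**2. What work determines whether that money is spent?**

The group should culture together HEK293FT cells separately transfected with green and far-red fusions. Each variant meets itself, its partner, Cx36 and Cx43 in about six replicates. Docked junctions are internalized, so flow cytometry with doublets excluded gives a docking score of 100 × dual-labelled cells / transfected cells. Known incompatible pairs set the background, typically 1–3%, against 12–25% for compatible pairs. Imaging must confirm membrane delivery before a negative is trusted.

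Dual patch clamp follows, in cells without Cx43 and Cx45 so that native channels hide nothing. About ten pairs per condition are held at −45 mV while one cell is stepped from −160 to +70 mV. Currents at the greatest voltage difference are compared with untransfected knockout pairs by rank-sum tests adjusted for multiplicity.

Q stays if P–Q conducts, both self-pairings match background, and the uncertainty rules out a leak that would matter for sleep rhythms. Q is replaced if its unwanted coupling persists in these cells.

**3. Which animal groups belong in the budget?**

Four are needed: untreated, P–Q, P in both populations, and Q in both populations. A sleep effect supports the intended connection only if physiology and behaviour change with P–Q alone. Because weak coupling within a population could escape those readouts, the budget should cover direct recordings from same-variant neighbours. The final report should acknowledge that coassembly with native Cx36 has not been excluded.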